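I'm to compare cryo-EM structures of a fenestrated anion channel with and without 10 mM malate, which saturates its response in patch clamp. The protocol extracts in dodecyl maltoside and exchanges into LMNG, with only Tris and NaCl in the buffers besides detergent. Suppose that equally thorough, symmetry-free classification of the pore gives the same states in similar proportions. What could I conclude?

The obvious worry is too little malate, but the dose is saturating in recordings.

Matching structures also make me ask whether something plentiful in both tubes has already claimed the site. That takes an ingredient able to imitate the ligand. Cholesteryl hemisuccinate can do it in channels like this one, reaching through the fenestrations to put its succinate on the malate-binding arginines and probably locking in lipid plugs. But this protocol never introduces it. Both detergents are uncharged, and Tris has no carboxylate, so there is no such mimic to remove.

I would write that malate causes no detectable change in detergent at zero voltage. I'll follow the protocol as given and, if the states match, propose bilayers and voltage next.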